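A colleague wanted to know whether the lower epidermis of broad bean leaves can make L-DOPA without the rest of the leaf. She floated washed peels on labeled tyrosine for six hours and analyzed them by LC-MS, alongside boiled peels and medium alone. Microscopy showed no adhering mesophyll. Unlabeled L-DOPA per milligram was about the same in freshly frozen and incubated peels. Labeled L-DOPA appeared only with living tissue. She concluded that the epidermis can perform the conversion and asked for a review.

Her conclusion is sound, and the peel incubation suits her question.

Isolated tissue becomes misleading when it cannot keep the compound being measured. Lupin epidermis, for example, can lose nearly all its alkaloids within hours in medium, so a productive tissue looks idle. The warning sign is a collapse of the existing, unlabeled pool. In that event, one feeds an intact leaf through its petiole and peels only at harvest.

Here, the fresh and incubated peels held about the same amount of unlabeled L-DOPA, so that loss did not occur. There is no reason to redesign the experiment. With no other tissue attached, the labeled product cannot have been imported, and her controls argue against conversion without living cells.

She should finish the analysis as usual. That means normalizing peak areas to tissue mass and an internal standard, calculating percent labeling as 100 × labeled / (labeled + unlabeled), and showing the variation among replicates. She can then report that isolated lower epidermis converts tyrosine to L-DOPA under her conditions.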